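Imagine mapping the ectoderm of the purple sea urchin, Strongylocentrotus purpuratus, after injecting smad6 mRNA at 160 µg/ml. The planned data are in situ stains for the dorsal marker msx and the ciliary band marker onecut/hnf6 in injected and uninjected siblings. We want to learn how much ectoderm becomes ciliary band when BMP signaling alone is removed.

Start with how these patterns arise in Paracentrotus lividus. Nodal activates chordin ventrally and is also needed for the BMP signal that activates msx dorsally. The band lies between those territories. Losing BMP thus removes msx, while losing Nodal removes both genes. It follows that only chordin separates the two cases.

Next add dose. In P. lividus, smad6 mRNA widens the band dorsally below about 180 µg/ml, but above about 220 µg/ml it suppresses chordin and spreads onecut/hnf6 over all the ectoderm. Neither the effect nor the cutoffs are established for the purple urchin. If it happens there at our dose, we would credit BMP with Nodal's territory too.

We must therefore add a chordin probe and stain when controls show clear, localized expression, trying just after swimming blastula for chordin, mesenchyme blastula onward for msx, and gastrula for onecut/hnf6. Reduced chordin calls for less mRNA. Unchanged chordin and msx call for checking the mRNA or raising the dose, then restaining. Measure the band at a dose that eliminates msx and leaves chordin normal.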